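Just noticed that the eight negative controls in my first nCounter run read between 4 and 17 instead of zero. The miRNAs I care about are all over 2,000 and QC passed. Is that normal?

Yes, that's normal. The negative controls are probes with no target in the sample, and they pick up a few counts because a small number of reporters stick nonspecifically and get imaged. Readings of 4 to 17 are typical of a clean run, and the spread among them reflects ordinary counting noise and small differences between probes.

Your miRNAs are more than a hundred times higher than the highest negative, so background contributes less than 1% of their signal. With QC passed, there is nothing to fix or repeat.

For the analysis, I'd skip background subtraction, which makes no practical difference at your counts and distorts fold changes for weak targets. Use the negatives to set a detection threshold instead. The usual choice is their mean plus two standard deviations in each lane, which will probably be around 20 for you. If you later explore weaker miRNAs, treat anything under about 50 counts cautiously.

Then normalize and carry on with your comparisons. Scaling to the geometric mean of the top 100 miRNAs in nSolver works well for similar cell or tissue samples, provided those 100 are all above background. Keep a note of this run's negative range as your baseline, since a future lane with negatives running into the hundreds would be worth raising with whoever runs the instrument.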